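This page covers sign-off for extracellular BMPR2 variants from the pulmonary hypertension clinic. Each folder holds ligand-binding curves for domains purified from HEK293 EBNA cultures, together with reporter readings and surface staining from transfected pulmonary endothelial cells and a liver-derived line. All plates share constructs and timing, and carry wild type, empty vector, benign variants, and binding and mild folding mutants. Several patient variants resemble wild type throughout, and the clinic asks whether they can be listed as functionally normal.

A wild-type-like result needs confirming elsewhere when it comes only from a protein-production line, which can hide a defect, perhaps by folding marginal receptors unusually well. Here that line only supplied protein. Signalling and surface expression were measured in disease-relevant cells and an unrelated host, so sign off as usual.

1. Check that wild type signals clearly above empty vector and that both defective controls are impaired, since this shows that the run could detect a loss.
2. Correct the reporter readings for transfection efficiency, so that DNA uptake is not mistaken for receptor activity.
3. Calculate (variant − empty vector)/(wild type − empty vector) separately for each cell type, because their backgrounds differ.
4. Set cut-offs from each cell type's benign and pathogenic controls, which show the range of tolerated and harmful changes.
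5. List variants that pass in both as functionally normal, and those that fail in both as damaging. Mark the rest host-dependent or indeterminate, because they support neither call.

No additional cell line is needed.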